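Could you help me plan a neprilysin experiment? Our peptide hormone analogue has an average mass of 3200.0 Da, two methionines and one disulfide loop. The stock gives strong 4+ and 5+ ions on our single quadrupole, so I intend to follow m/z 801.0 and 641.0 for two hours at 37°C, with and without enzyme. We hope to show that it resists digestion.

The most important change is to record oxidized peptide too. It can make up nearly half the total after two hours, and your two channels would score it as digested. Your minus-enzyme tube may oxidize differently. Evidence on why is sparse, so check every sample.

1. Include N,N-dimethylbenzamide as an internal standard. Withdraw time zero before adding neprilysin, and quench all aliquots with an equal volume of 0.5 M EDTA.
2. Scan both endpoints over m/z 300–1200 for fragments and oxidized forms.
3. Alongside your ions, monitor 805.0 and 644.2 for one oxygen, and 809.0 and 647.4 for two. Expect these peaks to elute earlier.
4. Add all full-length areas and divide by the standard's area. That ratio, as a percentage of its starting value, is your uncleaved peptide. Should it drift as oxidation increases, correct each area using relative responses from an oxidized standard.
5. Reduce any ambiguous sample. A cut within the loop adds 18 Da and can resemble oxidation, but only the cut product splits.

You can claim resistance if the sum holds steady, fragments are absent, and angiotensin II is cleaved in parallel.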